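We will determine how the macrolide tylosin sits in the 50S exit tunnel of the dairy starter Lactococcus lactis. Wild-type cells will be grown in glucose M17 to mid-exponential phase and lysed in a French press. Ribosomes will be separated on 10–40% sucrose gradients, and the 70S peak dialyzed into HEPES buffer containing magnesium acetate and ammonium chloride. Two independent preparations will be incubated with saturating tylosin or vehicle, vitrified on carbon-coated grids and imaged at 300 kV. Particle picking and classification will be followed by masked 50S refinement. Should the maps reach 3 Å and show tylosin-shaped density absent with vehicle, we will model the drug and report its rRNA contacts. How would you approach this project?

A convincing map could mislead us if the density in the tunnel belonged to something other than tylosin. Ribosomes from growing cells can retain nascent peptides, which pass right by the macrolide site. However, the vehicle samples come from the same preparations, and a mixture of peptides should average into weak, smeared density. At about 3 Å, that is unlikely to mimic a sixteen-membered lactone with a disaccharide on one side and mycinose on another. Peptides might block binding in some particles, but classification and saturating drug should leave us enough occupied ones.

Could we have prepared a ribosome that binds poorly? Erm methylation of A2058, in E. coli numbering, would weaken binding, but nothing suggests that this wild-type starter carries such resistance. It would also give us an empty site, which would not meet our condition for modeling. Lactococcal ribosomes can also form hibernating dimers, and collecting the 70S peak does not guarantee that they stay single through dialysis. Would pairs on the grid change our answer? They would if we needed a dimer-free control or wanted to count monomers in the cell. But they join through their 30S subunits, while tylosin binds deep within the 50S, and our masked refinement leaves the partner ribosome out of the alignment.

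The remaining question is whether real density could give the wrong contacts. The tunnel lies in the rigid core, usually among the best resolved regions, and any smearing from preferred orientation would show in the neighboring bases. Adding tylosin after dialysis also avoids washing it away.

We should go ahead as planned, picking individual ribosomes whether or not they have a partner. If the maps reach 3 Å and show tylosin-shaped density absent with vehicle, we can model the drug and report its rRNA contacts.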